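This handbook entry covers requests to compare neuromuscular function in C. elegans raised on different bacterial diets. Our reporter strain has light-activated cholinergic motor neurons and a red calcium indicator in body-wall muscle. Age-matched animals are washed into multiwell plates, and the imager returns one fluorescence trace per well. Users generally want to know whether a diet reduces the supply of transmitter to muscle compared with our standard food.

Base the comparison on how well the signal lasts. Severe faults in vesicle loading or priming can leave its maximum unchanged, probably because the muscle grows more excitable, so equal maxima do not show equal release.

1. Load about 1,000 animals per well and prepare at least three independent replicates. Include standard-fed wild type and a known loading mutant to show whether the assay detects fatigue.
2. Take a baseline, then apply blue light for about 120 seconds. Prolonged drive is the essential step, presumably because it exhausts usable vesicles. Maintain it even with slow-closing channelrhodopsins, which yellow imaging light shuts.
3. Subtract the offset that blue light adds. Check that animals raised without retinal on each diet give flat traces, so that artefacts are not scored.
4. Calculate N(t) = ΔF(t)/ΔF(peak), using each well's own peak. This separates persistence from response size.
5. Plot test-diet N(t) minus standard-diet N(t). Values that turn negative after about 20–25 seconds indicate faster fatigue.
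6. Average N(t) over 90–120 seconds. In a pilot, move this window to where the controls separate best relative to their scatter, then freeze it so that test results cannot influence the choice.
7. Measure each diet's gap from the standard against replicate variation. A lower average means a less sustained response.
8. Inspect amplitude and time to peak. Small or delayed responses may appear durable after scaling, and the average misses effects confined to amplitude.
9. If you test a supplement for reversal, calculate (supplemented − affected)/(standard − affected) from the averages, giving both reference groups vehicle. Require a repeatable rise beyond vehicle scatter, for example by three standard deviations.

The expected patterns come from a few mutants, and neither this score nor its use for diets is established. Validate it with fresh controls, and use electrophysiology before attributing a change to release.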